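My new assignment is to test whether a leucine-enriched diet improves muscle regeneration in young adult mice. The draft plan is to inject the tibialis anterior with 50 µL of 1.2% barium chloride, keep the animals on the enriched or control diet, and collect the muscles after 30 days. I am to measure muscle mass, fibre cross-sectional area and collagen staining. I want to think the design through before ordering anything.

The volume makes me pause for a moment. I know that 50 µL leaves far fewer detectable satellite cells at 18 hours than 10 µL, and that matters when someone wants to count those cells or study their activation in the first day or so.

My muscles come out at 30 days, though, and all my measurements concern the rebuilt tissue. Proliferation is already similar between the volumes by day four, and muscle regenerates well after the larger injection. What I need is widespread fibre damage. A 10 µL injection could leave patches of original fibres, which would mix uninjured tissue into my measures of repair. The draft has the right volume.

First, I will assign the mice to diets at random, balancing sex and starting weight, and include uninjured muscles from both diets. Those will show whether leucine changes fibre size without any injury.

Second, I will make 1.2% barium chloride in sterile demineralised water and inject 50 µL into each muscle to be injured, under our approved anaesthesia and pain relief. I will keep the operator and technique the same throughout.

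Third, I will record body weight and food intake during the month, so that I know whether the groups are eating comparable amounts.

Fourth, on day 30 I will dissect, weigh and freeze the muscles, then cut sections at matched levels. Laminin will outline the fibres, a nuclear stain will identify regenerated fibres by their central nuclei, and Sirius red will show collagen.

Fifth, I will measure the areas of the regenerated fibres and the collagen-positive fraction with the slides coded. I will summarise each mouse separately and compare the diets with the animal as the unit.

Nothing here calls for a smaller injection or a volume pilot. I will go ahead with 50 µL as drafted.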